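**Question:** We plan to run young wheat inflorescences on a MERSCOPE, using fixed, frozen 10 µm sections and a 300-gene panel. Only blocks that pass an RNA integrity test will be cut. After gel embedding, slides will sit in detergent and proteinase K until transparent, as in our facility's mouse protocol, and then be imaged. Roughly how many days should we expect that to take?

**Best answer:** Degraded starting RNA is the usual fear, but your screening of blocks covers that. I'd look at the word "until", which makes imaging conditional on a sign of success taken from different material. Conditions like that exclude good samples wholesale if they happen to be of a kind that never shows the sign. People sorting gut bacteria meet this when they discard species undetected before sorting, and so lose rare ones that really bind their probe.

Your equivalent is a usable section that remains visible. Expect wheat still to look uncleared after five days, probably because the treatment spares cell walls. You could write off the whole batch for nothing.

Good data don't require transparency in this tissue, so use the clock. Allow one day with enzyme at 47 °C, then one to four without at 37 °C. Assess autofluorescence in the DAPI channel before hybridization, photobleach for 3–8 hours in 70% ethanol, and look again at identical settings. Check once more on the run day, adding three hours of bleaching if it's bright. Then stain, and load if background is down and the DAPI-stained nuclei are easy to pick out.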